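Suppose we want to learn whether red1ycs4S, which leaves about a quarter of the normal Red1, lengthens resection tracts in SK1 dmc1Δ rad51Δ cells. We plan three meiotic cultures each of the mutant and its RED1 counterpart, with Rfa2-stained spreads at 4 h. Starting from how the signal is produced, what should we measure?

Most people would sum Rfa2 per nucleus, since RPA coats resected DNA. But that sum includes DAPI-poor clumps, which become commoner with low Red1 and are frequent in resection-defective rad50S cells. Brightness therefore cannot establish tract length. Count clump-bearing nuclei separately, beside a rad50S control.

Long tracts do make restriction sites uncuttable, creating bands above the parental band on a CCT6 Southern blot. So calculate upper-band signal divided by lane signal, minus the 0 h value. Because this also depends on break number, measure breaks separately, and judge resection from those two measurements.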